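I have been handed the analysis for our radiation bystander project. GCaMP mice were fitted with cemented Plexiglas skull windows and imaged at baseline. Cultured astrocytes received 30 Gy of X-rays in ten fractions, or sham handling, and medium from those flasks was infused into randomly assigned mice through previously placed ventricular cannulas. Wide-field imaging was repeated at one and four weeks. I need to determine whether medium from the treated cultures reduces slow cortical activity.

Every wide-field signal reflects both the brain and the window above it, so comparing changes between groups assumes that treatment leaves the window alone. That assumption can fail when a course of X-rays passes through implanted Plexiglas and dental cement. The evidence is limited, but in such an experiment I would want irradiation completed before surgery, with a separate unirradiated cohort in place of baselines.

Here, though, the dose went to culture flasks. The mice received only medium, and their windows were never in a beam. Ordinary window aging should affect both groups alike, so I can keep the baselines and analyze the experiment as designed.

I will run our normal image quality checks, correct for hemoglobin absorption, and calculate 0.5–4 Hz power for each mouse and session. Then I will fit log power with medium, session, and their interaction as fixed effects and mouse as a random effect. The interaction answers the question, with the sham-medium group accounting for infusion and elapsed time. I will report the difference in change at each follow-up with its confidence interval.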